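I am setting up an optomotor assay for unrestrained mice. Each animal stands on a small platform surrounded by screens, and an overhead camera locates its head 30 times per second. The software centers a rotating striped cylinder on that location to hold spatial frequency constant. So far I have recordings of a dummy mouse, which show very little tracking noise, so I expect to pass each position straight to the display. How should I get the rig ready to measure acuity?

Make the cylinder follow slowly, even though your tracking is clean. Every shift enlarges the stripes on one side, and a sudden enlargement can startle a mouse like an approaching object. Its flinch moves the cylinder again, setting up an oscillation that disrupts stripe following. Your dummy cannot reveal this because it never flinches.

1. Set the center to the mean of the latest 20 head positions, about 0.7 seconds of video. Initialize the buffer with the first valid position.
2. Keep stripe rotation and the head angles used for scoring outside this filter.
3. Run live mice while logging head and center positions. Look for jerks that follow a shift and provoke another.
4. Lengthen the window gradually until those bouts stop, then use that setting for every group.
5. Estimate the spatial frequency error as head-to-center offset divided by screen distance. An offset of 10 mm at 250 mm costs about 4%, and only until the mouse settles.

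The evidence for this loop is qualitative, so trust your live tuning over the starting value. Repeat the check whenever software, frame rate or latency changes.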